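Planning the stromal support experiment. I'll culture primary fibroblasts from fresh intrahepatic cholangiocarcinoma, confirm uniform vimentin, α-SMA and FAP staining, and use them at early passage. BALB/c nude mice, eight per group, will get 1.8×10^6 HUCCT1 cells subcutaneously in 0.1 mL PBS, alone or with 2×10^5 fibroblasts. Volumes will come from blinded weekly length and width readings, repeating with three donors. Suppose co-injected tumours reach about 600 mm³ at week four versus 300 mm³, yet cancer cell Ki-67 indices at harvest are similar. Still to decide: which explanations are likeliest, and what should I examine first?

Calipers measure everything in the lump, including cancer cells, stroma, mucin, fluid and necrosis, whereas Ki-67 reports only the fraction of cells cycling on harvest day. The two results need not conflict.

Could the fibroblasts themselves supply the difference? At a few picolitres each, 2×10^5 cells occupy roughly 0.5 mm³, so making 300 mm³ would take about nine doublings without losses. Untransformed human fibroblasts usually dwindle in nude mice, and uniform marker staining argues against substantial carcinoma carryover. An independent fibroblast mass is very unlikely.

Recruited mouse stroma, collagen or fluid is a more credible contributor. If cancer cell number were unchanged, however, the viable cancer fraction would have to halve, say from 60% to 30%. That would be obvious in sections. Some extra stroma is likely, but probably not enough to explain everything.

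The likeliest explanation is real support through better survival and establishment after injection in PBS, with improved vascularisation or reduced ongoing cell death next. A twofold difference needs only one extra doubling in four weeks, and an early advantage would leave no trace in harvest Ki-67. First plot your weekly volumes on a log scale: parallel, offset curves suggest a head start, while divergence suggests continuing support. Then use whole sections stained with H&E, human-specific cytokeratin 19 and Sirius red to estimate viable cancer fraction multiplied by volume. If that burden is higher, examine cleaved caspase-3 and CD31, ideally including tumours taken at days three to seven.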